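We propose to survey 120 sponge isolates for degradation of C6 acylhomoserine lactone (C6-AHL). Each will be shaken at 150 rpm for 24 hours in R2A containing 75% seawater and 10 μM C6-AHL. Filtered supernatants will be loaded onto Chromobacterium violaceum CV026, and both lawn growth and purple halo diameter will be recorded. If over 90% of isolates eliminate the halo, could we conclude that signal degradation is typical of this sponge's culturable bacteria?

Review: Most readers will ask whether sponge antibiotics might simply kill the reporter, but your record of lawn growth would expose that.

My concern is that the evidence is an absence, produced in a liquid whose own effect goes unmeasured. Such assays add together everything that destroys a compound or hinders its detection, and assign the total to the organism. The stronger the background effect, the more impressive the apparent discovery.

In this proposal the broth accompanies the AHL through the incubation and onto the reporter. Any halo it suppresses will inflate your prevalence, so a figure above 90% would make me suspect an artifact well before it told me anything about sponges.

In fact, R2A and casamino acids media prepared with seawater can abolish CV026's response to 10 μM C6-AHL in the complete absence of cells. Alkaline ring opening and interference with the biosensor are both candidates, but neither is established. Please retain R2A for growth only. Collect 0.5 mL of each culture at 7,000 × g for 5 minutes, wash the pellet, and incubate it in 0.5 mL of phosphate-buffered saline (PBS) with 10 μM C6-AHL for up to 24 hours at 30°C. Confirm hits by mass spectrometry, and calculate prevalence only from runs in which the pH ends below 7.5 and AHL incubated in cell-free PBS still produces strong colour.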